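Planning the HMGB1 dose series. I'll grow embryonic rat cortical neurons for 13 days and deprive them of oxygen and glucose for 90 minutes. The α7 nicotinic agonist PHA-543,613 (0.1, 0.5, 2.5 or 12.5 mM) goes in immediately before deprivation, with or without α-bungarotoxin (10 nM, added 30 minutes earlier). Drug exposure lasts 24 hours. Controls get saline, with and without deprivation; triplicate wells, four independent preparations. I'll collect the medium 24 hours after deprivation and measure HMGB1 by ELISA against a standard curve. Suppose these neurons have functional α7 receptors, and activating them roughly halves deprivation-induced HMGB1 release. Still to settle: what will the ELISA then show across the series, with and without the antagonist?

The ELISA is unlikely to show a graded fall to half that α-bungarotoxin reverses. I expect HMGB1 at the upper doses to match or exceed the deprivation-only control, with or without antagonist. The 0.1 mM wells might show some reduction, but even that is uncertain.

The reason is the concentration range. PHA-543,613 binds α7 receptors with roughly 10 nM affinity and activates them at submicromolar to low micromolar concentrations. My lowest dose is about ten thousand times that binding constant, and the highest is about a million times. Every dose is saturating, so the series has no rising limb to reveal. Sustained exposure at these levels will also hold the receptors largely desensitised, so the assumed benefit of activation may not appear.

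Meanwhile, 2.5–12.5 mM of a membrane-permeant amine for 24 hours is likely to injure neurons that are already stressed. Such compounds accumulate in acidic organelles and act on other channels and receptors at these concentrations. HMGB1 leaks passively from cells whose membranes fail, so toxicity pushes the reading up and can easily outweigh a twofold suppression. I can't predict exactly where that starts, and 0.5 mM may already be affected.

α-Bungarotoxin will not block injury that is independent of α7, so the two curves should converge at the top. At the bottom, a failure to reverse would be hard to interpret, because 30 minutes at 10 nM may leave some receptors unblocked before an enormous excess of agonist arrives.

I should first check whether mM was written for µM, since 0.1, 0.5, 2.5 and 12.5 µM would be a sensible series. I'll run that range, add a 0.02 µM point, and include antagonist-only wells and drug-treated wells without deprivation. Measuring LDH in the same medium will show whether HMGB1 is simply tracking cell death.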